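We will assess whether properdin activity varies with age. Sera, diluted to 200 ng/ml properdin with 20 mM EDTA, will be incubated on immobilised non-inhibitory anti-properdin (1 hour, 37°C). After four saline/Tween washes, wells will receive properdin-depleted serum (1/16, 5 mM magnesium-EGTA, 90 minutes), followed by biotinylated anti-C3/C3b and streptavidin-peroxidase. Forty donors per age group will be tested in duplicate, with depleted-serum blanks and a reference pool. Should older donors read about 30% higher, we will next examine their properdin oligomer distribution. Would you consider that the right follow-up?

I'll start with what a higher signal would mean. Each well is offered the same mass of properdin, the donor's other proteins are washed away, and a common depleted serum supplies the remaining complement. The readout should therefore reflect C3 deposition per unit of properdin.

I do wonder whether donor C3b or hydrolysed C3 could ride in on the captured properdin, since the detection antibody would see it and the depleted-serum blank would not correct for it. But reaching 200 ng/ml means diluting serum roughly fifty- to a hundredfold, and EDTA prevents new convertase formation during capture. Properdin binds monomeric C3b weakly, so little should survive dilution and four washes. Against that remnant I have 90 minutes of enzymatic deposition from serum containing roughly 70 µg/ml C3. Carryover would have to differ between age groups enough to add or seed nearly a third more signal, which seems unlikely. A few wells with EDTA in the second incubation would show any directly carried signal, but I wouldn't hold up the work for them.

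I also think about storage, because freezing and thawing can produce highly active properdin aggregates. That would matter if the older donors' sera had a systematically different handling history, and nothing here suggests they do.

What else would change activity at equal mass? Properdin circulates as dimers, trimers and tetramers, and the larger forms are considerably more active because they bind with greater avidity. A shift towards them could plausibly give a 30% increase.

So yes, I would examine oligomer distribution next. I would separate the sera by size exclusion and measure properdin across the fractions with an assay that responds comparably to each form, counting any early-eluting aggregates separately. Then I would ask whether the share of larger oligomers tracks each donor's activity.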